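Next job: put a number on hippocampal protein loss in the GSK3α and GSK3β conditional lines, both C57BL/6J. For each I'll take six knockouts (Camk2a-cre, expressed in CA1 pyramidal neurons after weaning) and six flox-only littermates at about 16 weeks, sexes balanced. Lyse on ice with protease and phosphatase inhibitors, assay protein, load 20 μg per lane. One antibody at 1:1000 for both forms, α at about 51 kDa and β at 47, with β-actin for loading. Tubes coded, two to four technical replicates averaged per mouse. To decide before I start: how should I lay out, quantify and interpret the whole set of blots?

Run each line on its own gels, with all twelve coded samples per gel, genotypes interspersed and positions changed between replicates. Use a dilution series to set exposures where both GSK3 and actin are linear. Resolve 51 from 47 kDa, quantify each background-subtracted band separately, and divide by actin, then by that blot's control mean. Average replicates per mouse. Report loss as 100 × (1 − knockout/control), with a confidence interval and n = 6 per group. Read it as hippocampal protein loss caused by the deletion.

Keeping littermates on one membrane removes blot-to-blot differences, and mice are the independent units. Expect partial loss, because glia, interneurons and other unrecombined cells still contribute protein. The percentage therefore describes the tissue, and loss within targeted neurons will be greater. The untargeted isoform shows any compensation.

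Only knockouts carry Cre, but Cre alone would have to shift GSK3 substantially to rival deleting both alleles, and there is no good reason to expect that. Flox-only littermates are suitable controls, so go ahead.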